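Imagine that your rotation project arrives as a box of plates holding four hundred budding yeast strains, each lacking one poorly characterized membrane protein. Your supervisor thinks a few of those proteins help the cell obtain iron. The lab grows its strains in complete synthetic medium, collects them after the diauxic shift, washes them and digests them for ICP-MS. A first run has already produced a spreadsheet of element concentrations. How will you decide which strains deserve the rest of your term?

You probably want to sort the iron column. But you can delete FET3 or FTR1, the core of high-affinity uptake, and see no significant change there. Copper, cobalt, manganese and zinc can stay put too. What can rise, by a fifth to about double, is molybdenum. Yeast doesn't need it, and we don't know why it rises. Perhaps cells defend essential elements and let the others drift.

Now, that Mo-only picture comes from a single screen, and other labs find lower iron or copper in uptake mutants. So begin with a pilot. Make sure your medium has enough molybdate to measure in cells, then try FET3, FTR1 and CTR1 deletions and iron-limited wild type. Does Mo rise with your harvest and washes? Do Fe or Cu fall?

Next, grow four cultures of every strain, or risk missing around half your hits. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, with Co and Cd if you supplied them.

Third, normalize for biomass and plate. Subtract the reference median from each value and divide by the robust standard deviation. Keep scores above about 3.5 for Mo, or below −3.5 for Fe or Cu. Any one is enough. Tune those limits against control recovery and false discovery rate.

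Fourth, interpret, and please write this down. High Mo, even with normal iron, first suggests iron deficiency, possibly because copper isn't reaching the uptake machinery. Your main rival is mitochondrial dysfunction, particularly when K and Mn are low. Low Mg, P and Co point toward the vacuolar ATPase.

Finally, test iron status before chasing molybdate transporters. Measure growth under chelation and iron-regulon induction. Ask whether added iron or copper restores growth and Mo, try glycerol with and without each, and note the spent medium's pH.

Remember that molybdenum only gives you suspects. Some transcription mutants raise it, and plenty of iron mutants don't.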